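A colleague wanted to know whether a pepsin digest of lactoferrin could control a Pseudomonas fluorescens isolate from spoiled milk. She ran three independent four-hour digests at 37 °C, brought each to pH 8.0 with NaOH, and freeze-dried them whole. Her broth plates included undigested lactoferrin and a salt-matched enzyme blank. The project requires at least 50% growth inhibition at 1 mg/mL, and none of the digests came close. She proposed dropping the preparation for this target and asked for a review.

The minimum inhibitory concentration (MIC) of a crude lactoferrin digest depends partly on how the pepsin was stopped. The customary 15 minutes at 80 °C can make a digest look something like twentyfold weaker, although evidence for that size is narrow. Lactoferricin tolerates heat, but the mixture may owe its activity to other components that do not. A heated digest that misses a cut-off therefore deserves an unheated retest.

Her digests, however, went from 37 °C to pH 8.0 and then into the freeze-dryer. Raising the pH inactivated the pepsin, and there was no heat stop to cost them any activity. Comparing heated and unheated halves would not change her decision, so the review needs only the ordinary steps.

1. Confirm that the untreated bacteria grew well and the sterile wells stayed clear.
2. Check that concentrations refer to starting protein, since the powder also contains salt from the pH adjustments.
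3. Subtract the matching cell-free background from each optical density. Calculate percent inhibition as 100 × (1 − corrected sample reading ÷ corrected growth control reading).
4. Take the lowest concentration giving at least 50% inhibition as the MIC. If none qualifies, report the MIC as greater than the highest concentration tested.
5. Read the enzyme blank and undigested lactoferrin at the same endpoint, and confirm digestion by SDS-PAGE.
6. Compare each independent digest with the 1 mg/mL requirement.

Provided those routine checks are in order, she should drop the preparation for this isolate as proposed. Even unheated pepsin digests can be weak or inactive against some species, so her finding needs no special explanation. Her report should limit the conclusion to this organism in this broth. It should also judge intact lactoferrin on its own wells, because the parent protein can match or outperform its digests.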